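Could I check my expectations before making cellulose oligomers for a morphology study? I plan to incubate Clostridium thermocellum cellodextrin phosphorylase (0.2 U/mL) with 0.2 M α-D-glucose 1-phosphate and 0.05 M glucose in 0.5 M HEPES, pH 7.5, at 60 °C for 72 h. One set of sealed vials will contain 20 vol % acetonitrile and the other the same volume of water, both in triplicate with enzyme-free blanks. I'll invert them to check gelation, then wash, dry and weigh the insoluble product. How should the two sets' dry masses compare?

I'll follow the glucosyl units. They start in glucose 1-phosphate, enough for roughly 32 mg/mL of cellulose, and reach the balance only if the enzyme builds chains long enough to crystallise. Some will remain as substrate, some may hydrolyse, and short oligomers will leave in the washes.

Could acetonitrile keep more product dissolved? I doubt it, since it is a poor solvent for cellulose. It could change how the crystals pack, but that would affect gelation more than mass. Trapped HEPES could add weight, though thorough washing should remove it.

My larger concern is the first transfer. Glucose is a poor primer, so synthesis needs enzyme that survives for many hours. This enzyme tolerates 60 °C in water, but that already uses much of its stability margin. Adding 20% acetonitrile, about 3.8 M, probably unfolds it early, and sealed vials maintain that exposure. The glucosyl units would then stay soluble and be washed away, leaving perhaps a trace of denatured protein.

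I therefore expect far less dry mass with acetonitrile, probably near the blanks and without a gel, against roughly 10 mg/mL in water. I would first measure residual activity after a few hours in the hot solvent mixture, then try less acetonitrile or a lower temperature if it has fallen.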